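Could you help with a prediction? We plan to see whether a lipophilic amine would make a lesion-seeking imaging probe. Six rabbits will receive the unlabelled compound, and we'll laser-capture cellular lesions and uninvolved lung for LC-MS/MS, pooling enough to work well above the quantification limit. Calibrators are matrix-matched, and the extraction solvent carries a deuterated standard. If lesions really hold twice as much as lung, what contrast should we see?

Most people would worry about sensitivity with such tiny samples, but your pooling takes care of that. I'm more interested in how late your standards join the process.

A standard corrects only for what it goes through. Anything lost beforehand, or never released from the sample, is invisible to it, and two different materials need not lose the same share.

Your compound sits through sectioning and room-temperature dissection, then has to come out of the tissue. The standards skip all that. With a lipophilic amine, recovery from lesions can be about a quarter of that from lung, probably through instability or incomplete extraction. That size rests on one compound, but if yours behaves similarly, a true contrast of two would read as one half, and you would discard a promising probe.

Microdissection can under-measure tissues unequally enough to reverse their order, so anchor each to conventional homogenates. From the same rabbits and time points, hand-dissect some lung and some lesions, trimming the lesions clean. For each tissue, divide the microdissected concentration by the homogenate concentration, and take the geometric mean across animals as its recovery, f. Judge the probe on the raw contrast multiplied by f(lung)/f(lesion), with the uncertainty of both factors included.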